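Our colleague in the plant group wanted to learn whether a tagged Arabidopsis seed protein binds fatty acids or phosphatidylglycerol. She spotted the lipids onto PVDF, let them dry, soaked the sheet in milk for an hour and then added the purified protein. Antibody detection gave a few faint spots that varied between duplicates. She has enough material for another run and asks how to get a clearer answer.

Most people would first add more protein, but that risks background and false signals. Change the order instead, because milk applied beforehand can suppress genuine binding, perhaps by masking the lipids. She should stir her protein, at 1–5 µg/mL, into freshly made 5% skimmed milk in PBS with 0.1% Tween 20. A newly spotted, dried, unblocked sheet goes directly into this mixture for 1.5 hours of rocking at room temperature. Few protein–lipid pairs support this advice, so she should include a pre-blocked duplicate, given equal time with protein and imaged alongside.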